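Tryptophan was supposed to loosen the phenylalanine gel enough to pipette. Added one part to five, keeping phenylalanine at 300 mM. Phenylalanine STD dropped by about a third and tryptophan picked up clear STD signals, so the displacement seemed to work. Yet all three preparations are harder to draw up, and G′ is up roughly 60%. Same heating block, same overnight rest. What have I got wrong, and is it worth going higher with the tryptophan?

I wouldn't go higher. Your gel really is stiffer, and the likely mistake is reading the STD drop as displacement. Unlike proteins, fibres have no fixed number of binding sites, so tryptophan can join them despite its bulk and still exchange with solution.

My best bet is that it co-assembles with phenylalanine, adding material or junctions. You also raised total amino acid from 300 to 360 mM, assuming a molar ratio. Phenylalanine STD can fall because more is dissolved or because tighter binding slows its release, so it can't predict stiffness alone. Slower release is plausible here, though unproven. A pH shift is less likely, but quick to check.

To tell, run quantitative proton spectra of fully set gels with and without tryptophan, using an external standard and a delay of five times T1. Dissolving fibres would increase visible phenylalanine. An unchanged integral points to altered surfaces or connections, while a lower one means more has assembled. Use resolved aliphatic peaks, since the aromatics overlap. Missing tryptophan signal suggests incorporation, which you can check by carbon-13 CP/MAS on wet gel. Broad tryptophan peaks support co-assembly, while sharp ones matching the powder suggest separate crystals.

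For a pipettable gel, leave out tryptophan and try 200, 225, 250 and 275 mM phenylalanine with identical cooling, though the lowest may not set. Only the excess over solubility forms fibres, so small reductions can soften it considerably. If 300 mM is essential, dispense it hot with prewarmed tips and let it set in place, or vortex it and use a positive displacement pipette.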